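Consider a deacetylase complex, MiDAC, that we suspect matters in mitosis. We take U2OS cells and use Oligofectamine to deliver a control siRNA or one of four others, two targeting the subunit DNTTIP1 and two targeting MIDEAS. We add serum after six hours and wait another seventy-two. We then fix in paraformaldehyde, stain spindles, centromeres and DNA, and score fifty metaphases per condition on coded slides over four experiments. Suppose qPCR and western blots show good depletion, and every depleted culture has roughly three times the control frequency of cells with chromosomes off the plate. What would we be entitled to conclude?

My first thought is off-target silencing, since mitosis is sensitive to it. But four different sequences against two subunits would all have to produce the same defect by accident. With depletion confirmed and the control sharing the transfection and serum-free period, I find that very unlikely. A rescue would strengthen the case, but the conclusion doesn't hinge on it.

I also wonder whether cells with chromosomes off the plate are simply in late prometaphase. Some will be, but the same criteria apply to coded control slides. A consistent threefold excess among cells with a recognisable plate would still mean that alignment is slower or less stable, although fixed images can't tell me which.

Then there is timing. Three days of depleting a chromatin regulator leaves room for altered gene expression, so the defect could originate well before mitosis. That is quite plausible, but it limits the mechanism I can claim without undermining the requirement.

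I would conclude that DNTTIP1 and MIDEAS, and so very probably MiDAC, are needed for normal mitotic chromosome alignment in U2OS cells. I couldn't yet say that the complex acts directly at spindles or kinetochores, that its deacetylase activity is responsible, or that these cells go on to missegregate chromosomes.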